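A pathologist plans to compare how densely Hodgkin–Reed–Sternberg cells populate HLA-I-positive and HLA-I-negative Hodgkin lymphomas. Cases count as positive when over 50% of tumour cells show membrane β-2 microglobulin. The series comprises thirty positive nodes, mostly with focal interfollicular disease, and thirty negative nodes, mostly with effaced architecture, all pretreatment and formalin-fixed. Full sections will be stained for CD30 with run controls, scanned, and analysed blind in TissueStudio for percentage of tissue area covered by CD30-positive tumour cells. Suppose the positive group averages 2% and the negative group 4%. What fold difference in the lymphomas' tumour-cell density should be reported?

Dividing 4% by 2% is easy, but I need to check what those percentages are fractions of. The software divides CD30-positive tumour area by all the tissue on the section. In an effaced node, nearly all of that tissue is lymphoma, including its reactive infiltrate. In focal interfollicular disease, much of it is residual follicles and other uninvolved node. The readout therefore multiplies density within the lymphoma by the fraction of the node involved.

Is that dilution large enough to matter? If the negative nodes are fully involved and the positive nodes half involved, both have 4% coverage within their lesions, and the whole difference disappears. At one-quarter involvement, the positive lesions have 8% coverage and the direction reverses. Those fractions are illustrative, but both are quite plausible for focal disease. Because architecture tracks HLA-I status, averaging thirty cases preserves the bias, and neither staining controls nor blinding can remove it.

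I would not report a fold difference in tumour-cell density from these figures. They show twofold greater CD30-positive coverage of whole sections in the negative group, which could be explained entirely by more extensive involvement. I would outline the involved regions on the existing scans, guided by H&E morphology and including the associated inflammatory background, then recalculate within those outlines, ideally as tumour cells per square millimetre. The involved fraction should be reported separately. The true density ratio is probably well below two, and only that reanalysis can show whether any difference remains.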